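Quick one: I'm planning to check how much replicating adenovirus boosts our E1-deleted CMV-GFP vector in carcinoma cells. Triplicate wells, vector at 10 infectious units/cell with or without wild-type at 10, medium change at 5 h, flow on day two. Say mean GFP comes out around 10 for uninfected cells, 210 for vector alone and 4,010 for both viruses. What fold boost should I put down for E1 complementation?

The coinfected wells get twice as much total virus, 20 infectious units per cell against 10, so it's fair to ask whether the extra particles could raise GFP through uptake or stress alone. That would be a real concern with a large excess of wild-type, but this is only a doubling at a modest dose, and the number of GFP genomes added is unchanged. At 10 units per cell, most susceptible cells already receive vector, and any help with entry should be small beside the increase you describe. Supplying E1, on the other hand, lets the vector genome replicate and be transcribed from many more copies by day two, which readily accounts for an effect of this size.

Subtract the uninfected background from both readings before taking the ratio. That gives (4,010 − 10) / (210 − 10), or 4,000 / 200. Put down a 20-fold boost in mean GFP from E1 complementation by wild-type coinfection, along with the spread across your triplicates.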